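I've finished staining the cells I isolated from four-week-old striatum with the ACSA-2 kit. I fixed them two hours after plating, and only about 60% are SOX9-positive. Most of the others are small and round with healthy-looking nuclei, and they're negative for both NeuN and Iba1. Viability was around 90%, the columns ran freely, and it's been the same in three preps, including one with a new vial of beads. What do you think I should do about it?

I'd stain for SOX10 next and plan on adding an anti-O4 depletion step before ACSA-2 labelling. Small, round, healthy cells lacking NeuN and Iba1 are most likely oligodendrocyte lineage cells, which are plentiful in striatum and survive debris removal. Some probably carry enough ATP1B2, the ACSA-2 antigen, to be retained, so a second ACSA-2 column is unlikely to help. Three matching preps with freely running columns argue against bad beads or clogging.

The next possibility is neuroblasts from the subventricular zone, which lies against the medial striatum and is easily included. These are also small, round and NeuN-negative. Less likely, some are astrocytes with weak SOX9 staining, as astrocytes can still look round two hours after plating.

You can separate these by co-staining spare coverslips for SOX9, SOX10 and doublecortin. SOX10 is a better choice than OLIG2, which also labels some astrocytes. If the cells are negative for all three, try GLAST or ALDH1L1, and check your SOX9 antibody on a striatal section.

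If they're SOX10-positive, do the FcR block after debris removal, then incubate with anti-O4 beads for 15 minutes in the fridge. Wash, pass over an LD column, and do the ACSA-2 selection on the flow-through and washes. Keep that order, or the depletion column will retain astrocytes too. You can include Myelin Removal Beads II for residual myelin, but alone they may miss cells bearing little of it. Add anti-CD140a beads if PDGFRα-positive precursors remain. If they're doublecortin-positive, dissect from coronal slices and leave a generous strip along the ventricle behind, adding PSA-NCAM depletion if that isn't enough.

Try the change on half of one suspension, and compare astrocyte yield as well as purity. Depletion costs cells and striatum is small, so you may need to pool two or three mice, or around five for bulk RNA-seq. Expect a few O4-positive cells to remain. If you still can't reach about 85%, titrate the beads or repeat the depletion, or sort ACSA-2-bright, O4-negative cells by FACS. Your existing coverslips remain usable for per-cell imaging if you score only SOX9-positive cells, but I wouldn't treat bulk RNA or protein from these preps as astrocyte-specific.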